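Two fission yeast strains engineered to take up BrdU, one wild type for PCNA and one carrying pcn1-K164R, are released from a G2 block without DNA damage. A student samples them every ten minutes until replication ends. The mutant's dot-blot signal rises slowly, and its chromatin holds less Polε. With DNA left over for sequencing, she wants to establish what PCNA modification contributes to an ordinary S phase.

Replacing lysine 164 both removes an attachment site and changes the protein, so her comparison contains two effects. Deleting a ligase removes a modification while preserving the lysine, which separates them. Without the ubiquitin ligase Rad18, bulk progression is nearly normal. Without Rad18 or the SUMO ligase Pli1, bound Polε is not detectably reduced. Her two defects thus probably reflect partly defective PCNA, and the procedure follows from that.

1. Compare wild type, K164R, rad18Δ, rad18Δ K164R and pli1Δ. Results differ among laboratories, so confirm the pattern in this background. Single deletions cannot exclude redundant or other modifications.

2. A late start can resemble slow synthesis, so score entry and progression separately.

3. Ubiquitylation can only be lost once. Credit it only when rad18Δ and K164R share a defect and the double mutant is no worse, as expected for slightly delayed entry. Treat K164R-only defects as allele effects, and continue with rad18Δ.

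4. Total BrdU tracks total synthesis, so define global progress as G = dot-blot signal/signal after replication finishes.

5. Totals conceal local delays. Sequence BrdU immunoprecipitates and calculate E, depth-normalised counts divided by unreplicated input, in bins of about 300 bp.

6. Depth normalisation makes E proportional to a bin's replicated fraction f divided by G. With a local recovery factor b, E = bf/G. At completion f = G = 1, so E_final = b and f = EG/E_final.

7. Cells replicate a bin at scattered stages, so fit f against G with a cumulative normal curve. Compare strains at G = 0.25, 0.5 and 0.75. Expect late regions between origins, but not early origins, to lag in rad18Δ.

8. Altered firing could also shift timing, so check origin usage in hydroxyurea.

9. Seek less chromatin-bound PCNA in late S phase and more single-stranded gaps by S1 digestion. Measure ubiquitylation in denaturing extracts, since native ones lose it.

Ubiquitylation may retain PCNA so that Polδ can finish Okazaki fragments, but that remains a model.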